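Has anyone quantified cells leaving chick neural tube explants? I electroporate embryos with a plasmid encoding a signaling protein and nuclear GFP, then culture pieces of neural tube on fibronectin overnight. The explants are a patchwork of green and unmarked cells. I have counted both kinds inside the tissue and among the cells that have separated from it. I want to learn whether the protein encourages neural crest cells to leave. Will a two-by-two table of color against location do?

Patchwork explants arise because electroporation delivers DNA to only some cells, which continue to share contacts, matrix and secreted signals with the rest. Your unmarked cells are therefore exposed to whatever the green cells do. Should they respond by leaving more readily than the green cells, your table would say the protein holds cells back even though it increased departure.

Electroporate other embryos with nuclear GFP alone, matching stage, axial level, efficiency and explant size, and culture their explants in separate dishes. In each condition, divide separated cells by total cells. Subtract the control value from the test value, and present that overall change first. Next, compare test green cells with control green cells, and test unmarked cells with control unmarked cells, again by subtraction. Repeat across independent electroporation sessions. Dividing your green-to-unmarked ratio by the control's ratio will not recover the overall change.

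Whether your protein acts on neighbors is an open question, since unmarked cells might express it weakly. You can check by combining labeled, never-electroporated cells with each type of explant and following their departure.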